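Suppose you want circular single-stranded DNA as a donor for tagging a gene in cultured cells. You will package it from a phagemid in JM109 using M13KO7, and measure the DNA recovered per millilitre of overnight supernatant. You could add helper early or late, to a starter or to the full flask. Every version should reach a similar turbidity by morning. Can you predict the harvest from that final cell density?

Harvest equals cell number times average output per cell, so turbidity predicts it only if that output is fixed. In DH12S, it is not: infection at OD600 0.05–0.1 gives several-fold less than at 0.6, and subsequent dilution can eliminate the harvest. Whether helper fades during division or sparse cells tolerate selection poorly, the choice is identical: infect the full volume near 0.6, with 3–5 helper per cell, and leave it undiluted. Laboratories disagree and JM109 might differ, so compare small thin, dense and diluted cultures on a gel, then scale up the best.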